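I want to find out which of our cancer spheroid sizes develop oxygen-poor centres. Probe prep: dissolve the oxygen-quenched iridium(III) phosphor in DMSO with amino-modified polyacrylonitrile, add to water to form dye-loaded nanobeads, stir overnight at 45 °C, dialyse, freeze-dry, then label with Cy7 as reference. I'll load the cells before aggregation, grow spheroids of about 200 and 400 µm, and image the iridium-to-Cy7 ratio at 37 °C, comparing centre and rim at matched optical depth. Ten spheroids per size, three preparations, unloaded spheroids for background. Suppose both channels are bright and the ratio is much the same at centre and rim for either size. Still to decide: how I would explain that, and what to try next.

The flat ratio most likely means that the beads cannot sense oxygen, so it says nothing about either spheroid size. Polyacrylonitrile is an excellent oxygen barrier, and a phosphor trapped inside stays bright whatever the surrounding oxygen level. Could both sizes simply be well oxygenated? That is plausible at 200 µm, but respiring 400 µm spheroids should usually show some gradient.

Next, compare beads alone in air-saturated and nitrogen-purged buffer at 37 °C. If the ratio barely moves, switch to an oxygen-permeable host such as polystyrene or a cyclodextrin carrier. Calibrate that probe and repeat the imaging, with pimonidazole staining as an independent check on hypoxia.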